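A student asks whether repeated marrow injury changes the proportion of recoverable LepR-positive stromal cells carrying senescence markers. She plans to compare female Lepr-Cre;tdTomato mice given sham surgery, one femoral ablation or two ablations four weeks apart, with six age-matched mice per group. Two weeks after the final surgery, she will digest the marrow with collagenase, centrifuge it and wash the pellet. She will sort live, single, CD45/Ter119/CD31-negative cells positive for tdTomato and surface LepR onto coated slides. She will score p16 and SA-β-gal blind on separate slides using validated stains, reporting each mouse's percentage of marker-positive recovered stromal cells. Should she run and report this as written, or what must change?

The strongest rival to a real change in marker frequency is selective recovery. Injured marrow can be fibrotic, and large or fragile cells may be lost during digestion, washing and sorting, while lipid-laden cells float away from the pellet. That would undermine a claim about all stromal cells in the intact femur. Her question and her reported percentage, however, both concern recovered cells, so these losses define the population without contradicting the claim.

A change in cell identity could also mimic senescence. Macrophages can show both p16 and β-galactosidase activity after injury, but CD45 exclusion, singlet gating and two positive stromal criteria make substantial contamination unlikely. Lepr-Cre also permanently labels descendants that have become bone or fat cells, whose abundance may change during repair. Requiring surface LepR as well as tdTomato addresses that by restricting the sort to cells still displaying the receptor.

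Timing does not offer a persuasive alternative either. Both injured groups are collected two weeks after their last ablation and the mice are age-matched, so neither a fresher wound nor older animals would explain a difference between one injury and two. The sham group supplies the surgical baseline. Sorting directly onto slides avoids senescence acquired in culture, and validated stains with blind scoring deal with the main measurement concerns.

Separate slides cannot show that the same cell carries both markers, and neither marker proves permanent arrest, but she claims neither. Six mice per group will limit sensitivity to small differences, which is an ordinary constraint on a study of this kind. Reporting one percentage per mouse for each marker correctly makes the animal the unit of replication.

She should run and report it as written. I am confident that the design answers her stated question about the proportion of recovered LepR-positive stromal cells carrying each senescence marker.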